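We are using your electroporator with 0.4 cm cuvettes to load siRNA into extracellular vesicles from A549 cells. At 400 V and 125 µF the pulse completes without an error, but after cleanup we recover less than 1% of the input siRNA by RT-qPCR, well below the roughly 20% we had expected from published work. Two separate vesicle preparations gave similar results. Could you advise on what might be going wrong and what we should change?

The likeliest explanation is that the 20% benchmark overstates true loading. Electroporation can form siRNA aggregates with aluminium from the electrodes, which pellet with vesicles and look like loaded cargo. True loading is often well below 1%. Your result is therefore plausible with a working instrument.

To see whether anything is recoverable, compare pulsed vesicles plus siRNA, the same mixture unpulsed, and siRNA pulsed alone. Sample each before and after cleanup, then check these in order:

- Vesicles may be lost in cleanup. Compare particle counts before and after. If you lose more than half, try a small size exclusion column and low-bind tubes.
- The assay may under-read. Take a known amount of siRNA through extraction with vesicle lysate, using a small RNA method. Heat the duplex to 95 °C and chill it with the RT primer before reverse transcription.
- siRNA may be aggregating. Signal falling after the pulse, or surviving cleanup without vesicles, points to this. Add 1 mM EDTA, expecting apparent loading to drop as the artefact disappears.
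- The siRNA may be in large excess, which limits the percentage that can load. Try fivefold and tenfold less, and calculate copies per vesicle.
- The pulse may be unsuitable. Your settings give 1 kV/cm, so compare 200, 400 and 600 V in cold, low-salt sucrose or trehalose buffer, within the manual's load limits. A higher field may load more, though this is uncertain for your vesicles, so also try 3 kV/cm (600 V in a 0.2 cm cuvette) with a short pulse, testing buffer alone for arcing first. Record the time constant, since an unexpected change can reveal salt carryover.

Count siRNA as loaded only if it exceeds both controls and resists nuclease unless detergent is added. Benzonase with magnesium in excess of any EDTA is better than RNase A for duplexes.

If pulsed and unpulsed samples remain alike, try cholesterol-conjugated siRNA incubated with vesicles for an hour at 37 °C, although it associates mainly with the surface. If the delivered voltage or time constant is erratic in buffer alone, please send us those readings and your model number.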